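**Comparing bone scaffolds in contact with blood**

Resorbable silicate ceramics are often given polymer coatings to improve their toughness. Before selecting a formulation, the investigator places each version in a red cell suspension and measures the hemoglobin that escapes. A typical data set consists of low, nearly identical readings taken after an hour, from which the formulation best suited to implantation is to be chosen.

The choice requires a second measurement at 24 hours. A dissolving ceramic alters its medium continuously, and formulations that are indistinguishable early may later range from almost no lysis to tens of percent.

1. Assign separate triplicate tubes to 1 hour and 24 hours at 37 °C, with uniform scaffold mass, buffer and volume.
2. Provide a saline negative, a water-lysed positive and cell-free scaffold blanks for each duration. Otherwise, spontaneous lysis and shed particles may be counted as scaffold damage.
3. Pellet the cells and centrifuge the supernatant again. Record A as A541 − A700, minus the corresponding blank.
4. Compute hemolysis (%) = 100 × (A_test − A_negative)/(A_positive − A_negative), using controls of the same age.
5. Present both results, and compare formulations by the later one.

Confirm a low result by incubating the scaffold with dilute lysate for 24 hours, since loss of hemoglobin can imitate protection. The customary limits, below 2% for non-hemolytic and above 5% for hemolytic, were set for short assays. Delayed lysis is sparsely documented, so its extent must be measured for each ceramic.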